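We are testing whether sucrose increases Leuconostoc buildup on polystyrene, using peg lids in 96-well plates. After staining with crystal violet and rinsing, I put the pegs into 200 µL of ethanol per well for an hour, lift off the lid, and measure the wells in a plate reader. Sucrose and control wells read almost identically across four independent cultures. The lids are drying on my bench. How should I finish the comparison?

Your reader sees only the wells, so any dye remaining on the pegs left with the lid. Sucrose can change the matrix Leuconostoc makes, and if that changes how much stain ethanol releases, matching wells could hide unequal binding. Whether it does so here needs measuring.

1. Place the same lids in fresh plates containing 200 µL of 10% (v/v) acetic acid per well. Include every peg, however clean it looks, and submerge the stained band.
2. Elute for one hour and read at 570 nm against acid. While color remains, repeat for both groups until readings near the blank.
3. Process sterile pegs from both media as blanks, and prepare standards in each solvent at the same well volume.
4. Convert each eluate to dye mass: corrected absorbance × dilution factor × volume / that solvent's slope. Sum the masses for each peg.

Report both fractions and a confidence interval for the difference in totals, using cultures as replicates. Ethanol alone will suffice in future if its share of the total is nearly complete or equal between groups.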